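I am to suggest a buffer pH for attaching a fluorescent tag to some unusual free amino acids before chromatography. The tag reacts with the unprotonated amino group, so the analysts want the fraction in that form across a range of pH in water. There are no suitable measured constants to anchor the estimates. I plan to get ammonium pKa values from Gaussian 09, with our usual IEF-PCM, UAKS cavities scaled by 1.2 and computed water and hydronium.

The fraction is 1/[1 + 10^(pKa − pH)], so everything rests on the pKa. Unfitted, our usual setup errs upward by an average of about two units for amino acids. Well below the pKa, a shift that size would make me underestimate the reactive form about a hundredfold.

I'll therefore take the energies from D-PCM, which sheds most of the bias only when escaped charge is explicitly compensated. That makes `ICOMP=4` the line I cannot forget.

The lowest conformers can still be optimized with IEF-PCM/`6-31+G*`. My single points will use M06-2X/`6-311++G**` and `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, reading in `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. I won't use ωB97X-D, since it turns the improvement into a loss. With water and hydronium computed to match, the proton-transfer free energy gives pKa = ΔG/(2.303RT) − 1.74.

The remaining error of around two units rules out quoting precise percentages. I'll plot each fraction at the compensated D-PCM pKa and at two units either side, and give the analysts a range of buffers to try.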